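A sphingolipid and its deuterium-labelled twin pass through a chromatography column almost together, which ought to make the twin an ideal measuring stick. Even so, their relative signals in a mass spectrometer can shift over a run lasting days. Nobody knows why, but an unchanged sample can acquire a different reported concentration.

Behavioural scientists measure a mouse's liking for sugar water as a share of everything it drinks. After an unfamiliar injection it may take more plain water, probably from stress, and that share shrinks although sugar consumption holds. In each field, a ratio misleads when an assumption about its reference fails.

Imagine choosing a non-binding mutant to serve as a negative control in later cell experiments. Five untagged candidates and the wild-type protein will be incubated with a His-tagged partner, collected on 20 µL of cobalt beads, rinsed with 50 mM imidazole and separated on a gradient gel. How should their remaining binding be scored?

The tagged partner's band offers an inviting measuring stick. Like the labelled lipid, it accompanies the sample everywhere, but like total drinking, it may respond to the treatment. With washes this stringent, binding can increase how much tagged protein stays on the beads, although that isn't known for every pair. Division would then mark wild type down, and a good negative control might be rejected for seeming to keep too much of its binding.

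Give every tube the same input and handling instead. Measure picomoles against same-gel standards, subtract what each candidate leaves on beads without partner, and express the remainder relative to wild type at the same dose. Report the tagged band separately, using it for normalisation only if a replicated partner-only control shows that binding leaves its recovery unchanged.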